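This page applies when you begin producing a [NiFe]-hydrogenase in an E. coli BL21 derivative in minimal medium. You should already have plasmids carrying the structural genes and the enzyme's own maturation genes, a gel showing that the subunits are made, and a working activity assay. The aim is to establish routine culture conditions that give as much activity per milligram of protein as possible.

The essential task is the nickel titration in step 4. BL21 imports nickel poorly, and a borrowed dose can be too high or too low.

1. Estimate the minimum requirement. With one nickel per complex, µM nickel equals yield in mg/L divided by mass in kDa. Thus 20 mg/L of a 200 kDa enzyme holds 0.1 µM. Supply more, because uptake is incomplete.

2. Review the genes, since they govern delivery. For Cupriavidus necator soluble hydrogenase in M9 autoinduction, start at 1 µM NiCl2 if HypA and HypB are present. Without them, extra nickel gives only partial rescue. The permease HoxN1 roughly doubles or triples activity, which extra nickel cannot reproduce.

3. Let the enzyme mature slowly. IPTG suits the regulatory hydrogenase but may leave the soluble one inactive. For the latter, use M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin at 22–25°C for 36–40 hours. Sample several harvest times, because a few extra hours can cost most of the activity.

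4. Compare 0, 0.3, 1, 5, 25, 100 and 500 µM nickel in triplicate, recording growth. For the soluble enzyme, 25–100 µM is useless or harmful, especially with a permease. The IPTG-induced regulatory enzyme can benefit up to 100 µM even with one, although growth suffers from 500 µM. This difference is unexplained.

5. Measure activity. For the soluble enzyme, lyse under argon with 50 mM succinate and follow H2-dependent NAD+ reduction, adding 5 µM NADH to eliminate the lag. U/mg equals (ΔA340/min × assay mL)/(6.22 × path in cm × mg protein).

6. Adopt the lowest dose reaching the maximum. Good soluble enzyme extracts give about 2–3 U/mg, or 4–7 with permease. If yours fall far short, revisit nickel, induction, harvest and lysis.

7. Recheck after changing systems, because support for both 1 and 100 µM is thin and mixed. Rich media or reliance on host maturation proteins may demand much more than 1 µM.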